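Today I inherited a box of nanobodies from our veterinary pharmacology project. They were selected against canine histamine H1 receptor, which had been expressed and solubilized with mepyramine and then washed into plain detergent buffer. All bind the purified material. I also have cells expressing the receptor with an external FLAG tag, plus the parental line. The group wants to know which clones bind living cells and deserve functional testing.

Above all, I need to stain every clone with mepyramine present as well as absent. A nanobody that reaches into the pocket may need contacts with the drug, even though it was selected on washed receptor. In buffer alone I would mistake it for a failure or an intracellular binder.

My full panel will be vehicle, mepyramine, histamine, and two more antagonists that differ in bulk and substituents, because a clone can depend on a drug it never met. If wells run short, vehicle and mepyramine stay. A similar antihistamine will not do, as one altered group can eliminate binding.

I will give the cells 10 µM ligand for 30 minutes at 4°C, then add an equal volume of 500 nM nanobody for an hour. That halves both concentrations, so I must check that L/(L + Kd) is still about 0.99. At a ligand concentration L of 5 µM, this requires a Kd of roughly 50 nM or less. Histamine will need considerably more. The washes, secondary stain, and acquisition buffer all get saturating ligand too.

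I will gate on surface FLAG and run parental cells with each ligand. Fivefold above background in any condition is my provisional cutoff. Hits get sorted as ligand-independent, ligand-blocked, or ligand-dependent. Anything negative throughout stays unassigned and goes on to permeabilized cells.

Dependent clones get titrated with and without their partner and, if confirmed, advance as possible allosteric modulators. For an antagonist partner, I will titrate it against fixed histamine with and without nanobody. I will also measure radioligand dissociation, especially for tight ligands, since slower release may not show in signaling.

I cannot promise many recoveries. The evidence for this behavior is narrow, and our selection was not steered toward the outer face, so many clones may really be intracellular. The paired stains will show what we have.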